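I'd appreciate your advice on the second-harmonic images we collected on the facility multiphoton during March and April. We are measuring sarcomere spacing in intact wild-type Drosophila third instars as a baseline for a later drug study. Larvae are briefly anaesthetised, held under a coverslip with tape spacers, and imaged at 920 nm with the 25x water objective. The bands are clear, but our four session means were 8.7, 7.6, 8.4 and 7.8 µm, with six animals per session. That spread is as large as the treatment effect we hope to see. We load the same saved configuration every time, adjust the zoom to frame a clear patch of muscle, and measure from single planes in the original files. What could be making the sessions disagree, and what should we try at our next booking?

My best bet is that the muscles are held at different lengths on different days. Live sarcomeres follow body posture, and small changes in anaesthesia or coverslip pressure could explain your spread.

First, plot each animal's existing mean against zoom, coloured by session, then consider these causes:

- Mounting is likeliest if sessions differ at matching zooms. Standardise spacer thickness, liquid volume, anaesthetic exposure and time to imaging.
- Muscle choice and larval size may vary, and sarcomeres can lengthen with growth even within the third instar. Use one identified muscle in one segment, with similarly sized larvae from timed, uncrowded lays. The size effect may not hold everywhere, so plot spacing against relaxed fibre length, and keep to a common fibre-length window if they correlate.
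- Calibration is suspect if spacing tracks zoom. Check that your analysis reads each file's own pixel size, and image a calibration grid at those zooms.
- Tilt distorts spacing in single planes. Take short stacks and measure ten full repeats along a level fibre, counting any double band as one.

At the next booking, fix the zoom at about 0.2 µm per pixel. Image six larvae, remount them and image the same muscle again, recording segment and fibre length each time. If spacing shifts with segment length in the same animal, mounting or contraction is responsible.

If it remains variable, use fillets relaxed in calcium-free saline with EGTA. Either way, interleave treated and control animals in every session of the drug study, so that shared day effects cancel.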